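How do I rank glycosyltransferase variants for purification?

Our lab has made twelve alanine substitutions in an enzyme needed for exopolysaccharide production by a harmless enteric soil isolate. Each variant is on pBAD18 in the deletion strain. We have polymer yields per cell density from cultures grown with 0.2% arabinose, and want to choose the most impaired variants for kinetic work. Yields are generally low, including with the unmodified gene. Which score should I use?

Most people would divide each variant's yield by that of the unmodified construct, but your reference may be suppressed by overexpression. Leakage from pBAD18 can supply enough glycosyltransferase, while full induction can reduce polymer to deletion levels. A weakened variant might then even outrank the normal enzyme.

Establish the reference first. Put the unmodified gene and empty vector separately into parent and deletion strains. From uninduced starters, grow glucose-free cultures at zero, 0.0002%, 0.002%, 0.02% and 0.2% arabinose, and harvest at matched growth phase.

Using density-normalized yields within each dose, score 100 × (C − M)/(W − M). C is the deletion carrying the gene, and M and W are the vector-only deletion and parent.

Inspect zero first, because reproducible rescue there is valid. Exclude doses where the gene reduces the parent's yield or growth against vector. Then rank variants at the lowest dose giving near-parental production and normal growth with the unmodified gene, checking that they accumulate comparable protein. Suppression is not established as common, so your enzyme may still need induction.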